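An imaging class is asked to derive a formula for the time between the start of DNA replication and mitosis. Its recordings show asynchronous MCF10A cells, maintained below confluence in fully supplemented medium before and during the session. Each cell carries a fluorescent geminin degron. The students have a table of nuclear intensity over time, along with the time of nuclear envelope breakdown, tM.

Fluorescence stays low while APC/C-Cdh1 targets the reporter for degradation, then climbs once that stops. A baseline plus a ramp therefore describes the transition: F(t) = a + b·t + c·max(0, t − t0). Fitting gives the onset, t0.

If detectable replication starts at t0 + d, the desired interval is tM − t0 − d. In the first cycle after mitogen starvation, d is roughly an hour. These cultures were always supplemented and cycling, so d is approximately zero. The formula reduces to the usual subtraction, tM − t0.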